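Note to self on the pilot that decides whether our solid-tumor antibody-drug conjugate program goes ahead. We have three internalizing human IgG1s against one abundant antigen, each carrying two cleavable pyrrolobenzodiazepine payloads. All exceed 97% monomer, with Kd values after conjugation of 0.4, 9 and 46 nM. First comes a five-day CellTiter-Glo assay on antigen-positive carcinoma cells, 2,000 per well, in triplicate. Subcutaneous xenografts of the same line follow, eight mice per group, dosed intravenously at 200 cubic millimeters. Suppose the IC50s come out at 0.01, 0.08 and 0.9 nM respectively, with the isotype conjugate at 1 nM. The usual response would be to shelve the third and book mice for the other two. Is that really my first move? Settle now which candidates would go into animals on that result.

Aggregation and unequal loading are poor explanations for this ranking, since monomer content and payload number match. Affinity explains it well. Each IC50 is roughly 1 to 2.5% of the corresponding Kd, so the assay would largely have restated the binding measurements. Shelving the third therefore assumes that the benefit of tight binding in a well carries over to a tumor.

In a well, 2,000 cells have direct access to a large reservoir of conjugate. In a 200 cubic millimeter tumor, the conjugate must leave vessels and diffuse past cells that bind and internalize it. Antigen is abundant, and pyrrolobenzodiazepine toxicity usually keeps doses well below saturation. The tightest binder thus risks being consumed near vessels, overdosing those cells while sparing distant ones. A weaker binder may travel farther and still deliver a lethal amount. Bystander diffusion of the cleaved payload could soften that difference, but the plate cannot show by how much.

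The strongest objection is that 0.9 nM is indistinguishable from the isotype's 1 nM, so the third has shown no targeted killing. However, scaling from the other two puts its expected targeted IC50 at about 0.4 to 1.2 nM, just where nonspecific uptake or released payload already kills during five days of exposure. A functional weak binder could be hard to see against that background. In tissue, where abundant antigen can typically reach hundreds of nanomolar, a 46 nM antibody could still be captured while the isotype is not. The tie leaves its value unresolved.

Testing only the first two could produce a convincing winner, or end the program, without ever exposing a mistaken cut. The direct comparison costs eight more mice.

All three should go into animals, at the same tolerated payload dose, with the isotype conjugate alongside to show whether any response to the third is targeted. Confidence is high that these IC50s cannot justify shelving it, although which candidate will win remains open.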